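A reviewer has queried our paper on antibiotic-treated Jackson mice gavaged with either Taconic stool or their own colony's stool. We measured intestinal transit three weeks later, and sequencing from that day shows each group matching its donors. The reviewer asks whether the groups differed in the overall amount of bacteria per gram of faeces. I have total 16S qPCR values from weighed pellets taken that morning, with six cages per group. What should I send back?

Most people would first compare total 16S copies per gram, and that is correct here. Totals mislead when offered as evidence of engraftment, since native bacteria can refill the gut after antibiotics. Your sequencing has already established whose bacteria are present, and the reviewer is asking only about quantity.

Convert each reading to log10 copies per gram, average within cages, and compare the groups with Welch's t-test. Send the plotted values and the fold difference with its confidence interval, which shows how large a difference remains plausible.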